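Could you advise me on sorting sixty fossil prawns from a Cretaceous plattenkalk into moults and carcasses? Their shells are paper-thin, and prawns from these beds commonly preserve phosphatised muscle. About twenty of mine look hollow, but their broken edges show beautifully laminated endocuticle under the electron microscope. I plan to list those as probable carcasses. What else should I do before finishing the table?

Drop "probable carcass". That criterion comes from lobsters, and thin-shelled prawn moults can retain even the finest inner laminae. Since your beds routinely preserve muscle, search for it under visible and 365 nm light. Cuticle also glows, so check hollow specimens with spectra from several spots of about one square millimetre through a 410 nm long-pass filter. Divide each by its maximum and compare with local muscle and cuticle. Muscle means carcass. Verified absence in a well-exposed body means moult, especially if only the carapace is missing after quiet, rapid burial. Leave the rest indeterminate.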